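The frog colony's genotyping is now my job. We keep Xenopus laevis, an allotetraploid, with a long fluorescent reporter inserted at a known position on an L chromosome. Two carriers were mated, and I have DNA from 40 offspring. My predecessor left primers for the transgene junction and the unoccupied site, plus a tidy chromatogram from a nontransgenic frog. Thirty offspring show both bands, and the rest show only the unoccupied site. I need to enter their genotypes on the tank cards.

First I'll sequence the unoccupied-site product from the two-band frogs, checking positions where L and S differ. That old chromatogram only shows what amplifies when intact L is available. In a homozygote it isn't, and the S homeolog may fill in at the same length. Frogs reading as L are supported as hemizygotes, while those reading consistently as S are probably homozygotes. Roughly ten of these carriers should be homozygous. Should all thirty read as L, I'll question the insertion itself and stop assuming that it segregates normally.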